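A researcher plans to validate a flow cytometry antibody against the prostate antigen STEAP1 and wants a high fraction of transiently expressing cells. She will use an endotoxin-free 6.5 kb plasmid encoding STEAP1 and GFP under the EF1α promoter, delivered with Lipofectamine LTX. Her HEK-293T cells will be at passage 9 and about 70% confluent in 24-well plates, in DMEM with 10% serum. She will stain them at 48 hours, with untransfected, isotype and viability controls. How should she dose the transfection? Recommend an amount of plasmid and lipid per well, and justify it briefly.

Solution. The dose must give many expressing cells while leaving them healthy enough to stain. A well in a 24-well plate has about 2 square centimetres of surface and holds 500 µL of medium, for which the usual starting point is 500 ng of DNA with roughly 2 to 5 µL of LTX per microgram. The question is whether anything here warrants departing from that.

First consider the construct. At 6.5 kb it is an ordinary size, the preparation is endotoxin-free, and EF1α is strong in HEK-293T, so extra DNA would mostly add toxicity. The culture gives no reason to compensate either. These cells transfect readily, passage 9 at 70% confluence should be actively dividing, and LTX tolerates 10% serum once complexes have formed in serum-free medium.

Next consider the protein. STEAP1 spans the membrane six times, and heavy expression of such proteins can leave some inside the cell or cause stress. However, it normally reaches the plasma membrane, and although related to metalloreductases, it lacks their NADPH-binding domain, so there is little reason to expect serious redox toxicity within 48 hours. Lowering the dose would risk sacrificing positive cells for no clear gain. Any endogenous STEAP1 should be low beside the plasmid product and will show in the untransfected control, while GFP lets her see whether staining tracks expression and the viability stain removes sticky dead cells.

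The standard dose therefore fits. She should use 500 ng of plasmid and 1.5 µL of Lipofectamine LTX per well, a ratio of 3 µL per microgram. She can dilute the DNA with 0.5 µL of the supplied PLUS reagent in 25 µL of Opti-MEM, combine it with the lipid in another 25 µL, wait five minutes, and add the mixture to the cells in their complete medium. It is very likely that a clear majority of live cells will be GFP-positive at 48 hours, which is ample for testing the antibody.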